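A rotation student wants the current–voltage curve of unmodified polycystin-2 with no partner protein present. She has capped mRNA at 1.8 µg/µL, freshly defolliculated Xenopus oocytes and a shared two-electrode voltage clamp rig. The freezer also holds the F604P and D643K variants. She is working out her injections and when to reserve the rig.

Most people would record on day 3, see nothing and switch to F604P. To see why that falls short, write the measured current as

I = I_background + N·P_open·i,

where N counts surface channels, P_open is open probability and i is single-channel current.

A flat result shows only that the product is lost in background. More RNA alone does not rescue it, since even 90 ng is undetectable at days 3–5. By day 7 that dose can be measurable, perhaps because N rises slowly.

F604P raises P_open, but it also changes regulation. Polycystin-1 with a kappa signal peptide increases wild-type inward current and decreases the mutant's.

She should therefore inject 50 nL, giving 90 ng, and reserve day 7. In buffered 100 mM NaCl without added calcium, she should hold at −50 mV and step from −100 to +100 mV. Same-age water controls estimate I_background, and suppression by D643K at 1:1 identifies the remainder as polycystin-2. The timing rests on one laboratory's experience, so she should also sample day 5.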